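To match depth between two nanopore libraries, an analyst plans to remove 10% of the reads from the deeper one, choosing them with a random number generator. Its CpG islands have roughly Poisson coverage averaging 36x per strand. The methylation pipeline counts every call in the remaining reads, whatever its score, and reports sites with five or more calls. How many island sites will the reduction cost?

Multiply the mean depth by the fraction kept: 36 × 0.9 = 32.4. Each read survives independently with equal probability, so Poisson coverage stays Poisson, giving

P(fewer than five calls) = Σ exp(−32.4) × 32.4^j / j!, for j = 0 to 4.

This is far below one in a million, so essentially no sites are lost.

Such reasoning fails when calls are discarded for low confidence, because certain sites can be ambiguous in nearly every read. Here a random number decides what goes and scores play no part, so ordinary thinning applies.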